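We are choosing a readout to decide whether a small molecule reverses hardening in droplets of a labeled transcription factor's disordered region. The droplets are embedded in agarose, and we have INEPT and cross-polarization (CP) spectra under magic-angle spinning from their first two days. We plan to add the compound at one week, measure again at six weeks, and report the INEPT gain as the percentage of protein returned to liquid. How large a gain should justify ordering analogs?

No INEPT gain alone would justify the order. Untreated droplets can develop stronger, narrower INEPT lines over those same weeks while keeping all their solid, probably because their liquid protein tumbles faster. An inactive compound could pass your test.

1. Most importantly, age a vehicle control beside the treated sample, with replicate preparations. Match the agarose and geometry. A bulk phase is a poor control because it may solidify more slowly and show a smaller spontaneous rise.
2. Collect both spectra from packing through day two, and fit their slopes independently. Solid can be present within hours, and the early changes need not cancel.
3. Measure just before dosing and weekly afterward. Set separate expectations for the control: CP grows toward a plateau, whereas INEPT may dip and then keep rising beyond that plateau. Waiting for steady CP therefore does not guarantee a steady baseline.
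4. At each session, note integrals, linewidths and any newly resolved J multiplets, and measure the proton and carbon transverse relaxation times, T2H and T2C. Estimate the relative mobile population as area × exp(tH/T2H + tC/T2C), with tH and tC your total transfer delays. This also helps expose a compound that merely makes the liquid less viscous.
5. Run gels on supernatants from matching samples through week six, and inspect the droplets under a microscope. Fragments indicate proteolysis, while a stronger intact band suggests that droplets are dissolving. Either could sharpen your spectra.
6. Order analogs if CP falls below its predose level and the corrected mobile population increases, with both changes clearly exceeding those in the control. Treat intensity differences of about 10% as within session uncertainty. CP that only grows more slowly suggests inhibited aging rather than reversal.

Experience with the spontaneous rise is mixed across laboratories, and your construct may not show it. Check the vehicle series before you fix a threshold.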